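A falling spreading score seems to say that a spray droplet wets less leaf. But the score is footprint diameter divided by diameter before impact, and pipetted droplets rich in surfactant can hold bubbles that enlarge them without adding liquid. The score can drop even as the footprint grows.

Any apparent decrease may thus be an increase in the thing used for comparison. Telling them apart takes an independent standard, such as the volume of liquid dispensed.

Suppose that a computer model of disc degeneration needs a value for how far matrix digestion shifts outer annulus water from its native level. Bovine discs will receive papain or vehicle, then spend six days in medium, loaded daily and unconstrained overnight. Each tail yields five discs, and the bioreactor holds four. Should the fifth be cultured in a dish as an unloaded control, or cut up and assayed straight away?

The shift is to be measured from a comparator that could itself grow, which would exaggerate any decrease. Vehicle annulus corresponds to the falling droplet, and absorbed medium to its bubbles. It can swell above fresh values while papain-treated annulus remains near them, so nearly all of the "loss" entered in the model could be water gained by controls. This is not seen everywhere, and has to be checked locally.

A disc in a dish could swell too. Native hydration also cannot be calculated as a droplet's true size can, so assay the fifth disc straight away. Choose it at random from each tail, wash it like the rest, weigh about 50 mg of outer annulus immediately, and freeze-dry to constant mass. Give the model papain minus this day 0 value, with its confidence interval, and report vehicle minus day 0 beside it to show what culture alone contributes.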